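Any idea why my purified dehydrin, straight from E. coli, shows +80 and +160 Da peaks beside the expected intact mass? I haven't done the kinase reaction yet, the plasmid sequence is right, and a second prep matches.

My best bet is that some of your protein was phosphorylated in E. coli, since those shifts match one and two phosphates. E. coli has its own protein kinases that can modify serine, threonine and tyrosine, and a disordered dehydrin is very accessible, particularly if it has a serine tract.

The quickest test is to treat 10 to 20 µg with about 400 units of lambda phosphatase in its buffer with 1 mM MnCl2 for an hour at 30 °C. Avoid phosphate and EDTA, then repeat the intact mass beside a mock-treated sample.

- If the peaks shrink or collapse into the expected mass, it is phosphorylation. Treat the batch, then remove the phosphatase by repeating your affinity or ion exchange step.
- If they remain, it could still be phosphate, as some sites resist phosphatase, but check for adducts from the buffer or instrument. Phosphate and sulfate adducts usually add 98 Da, so check the exact spacing in the raw charge states. Thorough reversed-phase desalting should reduce them.
- If your construct contains cysteine and has seen mercaptoethanol, you could be looking at +76 and +152 Da on a poorly resolved spectrum. Treatment with 10 mM DTT for 30 minutes removes these.

If the peaks survive all of that, ask for LC-MS/MS to locate the modification, allowing phosphate on all three residues. Request Glu-C alongside trypsin, which cuts lysine-rich dehydrins into very small pieces.

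If it is phosphate and it resists the enzyme, or you would rather avoid treatment, a shallow anion exchange gradient may separate the forms, with the phosphorylated ones eluting later, provided your dehydrin binds. A shorter induction is also worth trying. For future preps, the easiest routine is to dephosphorylate the protein while it is bound to the affinity resin and wash the enzyme away.

Before the kinase reaction, recheck the mass, since removal may be incomplete, and include 1 mM activated orthovanadate if phosphatase carryover is possible. Run a no-kinase control from the same batch and credit your kinase only with signal or sites that appear or increase. If much phosphate remains, gamma-labelled radioactive ATP will show only what is newly added.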